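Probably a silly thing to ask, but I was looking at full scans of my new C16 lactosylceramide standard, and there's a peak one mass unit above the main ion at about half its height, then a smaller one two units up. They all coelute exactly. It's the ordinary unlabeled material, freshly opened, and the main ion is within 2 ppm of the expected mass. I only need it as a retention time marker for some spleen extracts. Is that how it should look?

Yes, that's exactly how it should look. You're seeing the natural isotope pattern. About 1.1% of carbon is carbon-13, and C16 lactosylceramide has 46 carbons, so the peak one unit up should be about half the height of the main ion. The peak two units up should be roughly 15%, mostly from molecules carrying two carbon-13 atoms or one oxygen-18. They coelute because they're all the same compound, and with the mass within 2 ppm, you can go ahead and use it.

For the spleen extracts, track the main, monoisotopic ion with a window of about 5 ppm, using the same adduct as in your standard. Inject the standard in the same solvent as your samples at the start and end of the batch to catch any drift, with a blank after it so carryover isn't mistaken for endogenous lipid. The C16 peak in spleen should show the same isotope pattern, which is a handy extra check on its identity.

Bear in mind that the standard marks only the C16 species. Spleen also contains longer ones, such as C22:0, C24:0 and C24:1, which will elute later on reversed phase or close to your standard on HILIC.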